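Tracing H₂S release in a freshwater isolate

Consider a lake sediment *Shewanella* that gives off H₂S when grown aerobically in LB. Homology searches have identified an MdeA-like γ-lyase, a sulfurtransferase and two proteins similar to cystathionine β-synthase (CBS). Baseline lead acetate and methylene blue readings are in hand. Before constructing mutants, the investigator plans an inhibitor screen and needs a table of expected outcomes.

Sort the candidates into sulfide producers and consumers by annotated reaction, and enter "increase" for aminooxyacetate (AOAA) if the CBS-like proteins are CysK and CysM. These cysteine synthases remove sulfide and share the pyridoxal phosphate cofactor that makes CBS sensitive to AOAA. Inhibiting them while the γ-lyase remains active lets more H₂S escape. Pairing each drug only with its nominal target misses this outcome, which can occur at low doses in rich medium.

Screen 50 μM AOAA, 7.5 mM propargylglycine and 3 mM aspartate against untreated cultures. If the γ-lyase dominates production, expect a rise, a steep fall and little change, respectively. Suspend 2% lead acetate strips for about 20 hours, shortening the exposure if controls approach black. Normalize to cell density, confirm with methylene blue and titrate active compounds, since higher AOAA doses may also inhibit γ-lyases.

The AOAA prediction rests on *S. oneidensis*, where the target is inferred from genetics. Verify it in a new isolate by deleting cysK. Release should rise, respond little to added AOAA and return to normal on complementation.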